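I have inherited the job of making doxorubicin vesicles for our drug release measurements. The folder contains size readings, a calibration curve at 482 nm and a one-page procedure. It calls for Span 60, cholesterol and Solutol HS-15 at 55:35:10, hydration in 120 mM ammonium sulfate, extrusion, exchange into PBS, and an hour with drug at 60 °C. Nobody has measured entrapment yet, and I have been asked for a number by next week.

The 60 °C drug incubation stands out beside that ingredient list. It suits stiff phospholipids, but these are niosomes, which let doxorubicin through unheated. I would probably just be emptying the gradient, so I will load at room temperature.

The PBS needs changing too. With a pKa near 8.2, the uncharged fraction is 1/(1 + 10^(8.2 − pH)), or about a seventh at pH 7.4 and most of the drug at pH 9. Freshly exchanging into 0.1 M Tris, pH 9.0, should buy me roughly twofold, though I cannot separate pH from buffer identity.

I will mix 1.8 mL of vesicles with 0.2 mL of 1 mg/mL drug in saline, wrap the tube, and sample after 15, 30 and 60 minutes. For each sample I need an unspun portion and a 4 °C supernatant, diluted alike in 1:1 isopropanol and Tris and read against fresh standards. My number is the percentage of total drug missing from the supernatant.

I cannot credit all of that to the gradient, so I also need vesicles with Tris on both sides, plus drug alone in case it precipitates or degrades. The case against heating is not extensively tested, so one extra tube goes in the bath.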